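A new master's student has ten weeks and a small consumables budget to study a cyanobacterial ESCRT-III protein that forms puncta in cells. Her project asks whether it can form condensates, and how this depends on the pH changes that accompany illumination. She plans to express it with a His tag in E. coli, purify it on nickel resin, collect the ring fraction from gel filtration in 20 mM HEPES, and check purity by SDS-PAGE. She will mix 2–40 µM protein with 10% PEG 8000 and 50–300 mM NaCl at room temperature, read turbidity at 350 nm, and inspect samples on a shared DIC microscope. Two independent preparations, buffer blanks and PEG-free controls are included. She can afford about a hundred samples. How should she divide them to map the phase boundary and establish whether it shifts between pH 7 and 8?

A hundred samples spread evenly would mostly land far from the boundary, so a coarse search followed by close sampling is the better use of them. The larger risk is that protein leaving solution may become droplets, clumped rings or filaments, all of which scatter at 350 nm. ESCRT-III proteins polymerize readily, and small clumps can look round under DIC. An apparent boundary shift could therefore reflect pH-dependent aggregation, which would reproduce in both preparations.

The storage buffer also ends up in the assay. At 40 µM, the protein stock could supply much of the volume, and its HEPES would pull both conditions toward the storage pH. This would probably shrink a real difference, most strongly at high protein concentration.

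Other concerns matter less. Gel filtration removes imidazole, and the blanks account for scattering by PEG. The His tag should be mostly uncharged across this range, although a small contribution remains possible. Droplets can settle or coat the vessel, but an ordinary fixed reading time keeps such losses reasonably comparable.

Recognizing clumps would still leave her without a boundary if clumps were all she got. Has collecting only rings excluded the species that condenses? Cells may also contain free subunits. Logic goes no further, but a small amount of experimental evidence suggests that rings can aggregate under crowding while subunits held apart by urea form droplets.

She should spend 20 samples settling that first. A urea titration, followed by light scattering and circular dichroism, should identify the least that dissociates rings while sparing the core, perhaps 3 M. She should premix protein with urea before adding PEG and salt, retain that concentration afterwards, and compare with untreated rings by DIC, starting at 32 µM protein and 100 mM NaCl. If droplets form, 18 samples can locate the transition and 48 can cover six concentrations, both pH values and both preparations in duplicate, with stocks dialyzed to each pH. Fourteen remain for controls. A shift should appear in both preparations and be reported as measured in urea.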